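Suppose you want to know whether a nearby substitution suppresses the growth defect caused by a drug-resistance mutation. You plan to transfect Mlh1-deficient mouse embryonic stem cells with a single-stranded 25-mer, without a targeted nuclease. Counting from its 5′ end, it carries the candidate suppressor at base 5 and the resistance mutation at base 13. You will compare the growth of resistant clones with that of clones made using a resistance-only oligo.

**1. Would equal growth rule out suppression?**

No. Most supposed double mutants are likely to carry resistance alone. In these repair-deficient cells, the oligo is cut internally, 3′ of base 5, so that change is usually lost while the selected one goes in. Protecting the 5′ end does not save it.

**2. How should you build the oligo?**

Make linkages 5–6, 6–7 and 7–8 phosphorothioates, and make base 13 a locked nucleic acid. Whichever enzyme does the cutting, protection here can lift double mutants from roughly a tenth of selected colonies to roughly nine tenths. Position matters, since the same block between bases 8 and 11 gives only about half.

**3. Which clones belong in the growth assay?**

Your gene may respond differently, so transfect versions with and without the phosphorothioates, count resistant colonies per cell plated, and sequence about 20 from each. Keep the plain version if it already retains the suppressor, and adopt the protected one if it clearly improves retention and supplies enough clones. Measure suppression only in sequence-confirmed double mutants.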